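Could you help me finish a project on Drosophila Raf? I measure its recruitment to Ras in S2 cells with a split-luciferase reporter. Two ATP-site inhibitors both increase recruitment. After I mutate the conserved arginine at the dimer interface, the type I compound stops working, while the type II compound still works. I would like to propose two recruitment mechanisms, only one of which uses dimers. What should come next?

Make binding measurements your priority, because one mechanism could produce both results. The mutation may weaken type I binding, while the type II compound may bind normally and still drive dimers. Human BRAF can behave this way, although the fly protein needs its own check.

First, measure all four combinations of compound and purified kinase domain by fluorescent tracer displacement. Fit the tracer's Kd on each domain and convert with Ki = IC50 / (1 + [tracer]/tracer Kd). If an IC50 approaches the protein concentration, repeat with less protein.

Next, titrate both drugs in S2 cells, reading Raf dimerization as well as Ras recruitment. Go higher in dose wherever Ki has risen. Divide each mutant Ki and EC50 by its wild-type value, and inspect the raw response sizes.

Then judge each drug separately. The type I loss is ambiguous if binding has weakened. The type II response is inconclusive if dimers remain. Your proposal needs intact binding and absent dimers for both compounds, which may require another mutant.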